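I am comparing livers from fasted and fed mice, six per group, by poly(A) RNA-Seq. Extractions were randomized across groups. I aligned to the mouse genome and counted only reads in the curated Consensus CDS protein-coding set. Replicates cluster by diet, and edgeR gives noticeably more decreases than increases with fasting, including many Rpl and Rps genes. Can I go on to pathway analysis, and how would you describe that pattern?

Yes, go ahead. A block of genes moving one way deserves suspicion when the annotation includes ribosomal DNA segments as ordinary genes, as soybean Wm82.a2 does. A single difference in leftover rRNA can then be counted as dozens of regulated genes. You counted only Consensus CDS regions, which are curated protein-coding sequences, so your table lacks the models that cause this.

The Rpl and Rps genes encode ribosomal proteins. Their transcripts are true mRNAs and belong in your results.

1. Keep your edgeR analysis, with its usual low-count filter, TMM normalization and your chosen false discovery rate.
2. State the numbers of increased and decreased genes directly. Nothing requires them to be equal.
3. Run enrichment on the two lists separately, with all tested genes as the background.
4. Group overlapping translation terms when you summarize, since the same ribosomal protein genes will drive several of them.

Describe the pattern as lower relative abundance of ribosomal protein mRNAs during fasting. That fits reduced investment in growth, although these data do not measure protein synthesis itself.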